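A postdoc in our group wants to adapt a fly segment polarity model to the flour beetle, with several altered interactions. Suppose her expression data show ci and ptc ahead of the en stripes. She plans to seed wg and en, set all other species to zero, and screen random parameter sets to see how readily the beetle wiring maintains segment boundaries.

In the fly's von Dassow model, such a start misses most workable sets, and initializing ci and ptc products at steady state gives about sixfold more successes. That gain is unproven for beetle wiring, but the same approach is the place to begin.

For each set, she should solve for steady ci, CI, CN, ptc and PTC with no EN or HH, assigning those levels outside the en stripe and zeros inside. She should adopt that start for the screen and rerun a subset from zeros to check the gain.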